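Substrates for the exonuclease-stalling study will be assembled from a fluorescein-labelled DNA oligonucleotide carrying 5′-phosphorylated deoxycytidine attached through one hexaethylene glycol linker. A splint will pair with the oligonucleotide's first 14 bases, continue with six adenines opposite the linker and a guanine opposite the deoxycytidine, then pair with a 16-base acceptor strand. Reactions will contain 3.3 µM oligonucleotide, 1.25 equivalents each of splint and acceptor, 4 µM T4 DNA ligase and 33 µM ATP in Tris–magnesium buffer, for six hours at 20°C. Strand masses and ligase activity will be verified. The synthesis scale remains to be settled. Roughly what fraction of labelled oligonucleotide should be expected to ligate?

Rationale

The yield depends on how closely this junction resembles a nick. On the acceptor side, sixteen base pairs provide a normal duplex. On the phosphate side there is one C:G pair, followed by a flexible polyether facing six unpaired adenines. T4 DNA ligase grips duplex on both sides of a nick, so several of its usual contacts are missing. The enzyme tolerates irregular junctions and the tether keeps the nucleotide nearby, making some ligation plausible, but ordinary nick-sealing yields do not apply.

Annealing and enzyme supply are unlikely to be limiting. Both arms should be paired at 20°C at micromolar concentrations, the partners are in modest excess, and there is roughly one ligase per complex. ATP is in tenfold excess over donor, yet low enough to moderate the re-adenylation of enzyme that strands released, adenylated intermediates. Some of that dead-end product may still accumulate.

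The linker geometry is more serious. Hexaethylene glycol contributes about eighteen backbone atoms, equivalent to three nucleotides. Can that reach across six adenines? It measures about 2.45 nm fully stretched and typically somewhat less. Adenines tend to stack into a stiff helical segment, and six put the flanking positions nearly 3 nm apart once twist is included. The deoxycytidine can therefore reach its guanine only when the stack buckles, with a single base pair to pay for the distortion.

Geometry predicts a penalty but cannot give its size. That comes from limited experimental evidence on this kind of junction, where six adenines leave ligation at around one percent in six hours. Six thymidines, which probably loop out more easily, do far better, and two unpaired bases do best.

The forecast is about 1% ligated, and a few percent at most, so scaling up this design risks wasting nearly all the labelled strand. The spacer should be changed to two thymidines, with one analytical reaction on a denaturing gel confirming high conversion before the scale is fixed.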